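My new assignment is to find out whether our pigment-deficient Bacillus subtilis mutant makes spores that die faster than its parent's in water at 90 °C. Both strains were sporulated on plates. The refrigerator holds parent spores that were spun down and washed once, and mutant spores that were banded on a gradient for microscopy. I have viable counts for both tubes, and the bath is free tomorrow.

I need to purify both strains identically before comparing them. Barely washed spores, particularly from plates, tolerate wet heat better than their gradient-purified counterparts, so these tubes could make the mutant look sensitive through handling alone. Matching core water, calcium dipicolinate or germination would not rule that out. I will take two independent harvests per strain through one cleanup, equalize counts, storage and preheating, and compare times to the same log reduction at 90 °C. Those times will apply to that purity, and any cruder stock will need its own survival curve.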